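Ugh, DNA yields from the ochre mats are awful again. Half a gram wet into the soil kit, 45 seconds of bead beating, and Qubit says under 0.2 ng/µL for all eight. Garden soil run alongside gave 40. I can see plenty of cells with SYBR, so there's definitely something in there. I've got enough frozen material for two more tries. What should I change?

Add phosphate before lysis. Most likely your DNA is sticking to the iron oxides as the cells break, and phosphate competes for those sites. The soil control suggests the kit is fine.

Spend your first try on small portions of one or two mats, comparing your current method with these changes:

- For adsorption, replace about half the bead solution with sodium phosphate at pH 8, giving 0.1 to 0.2 M final. Include a soil control, since phosphate can upset some kits.
- For low biomass, spin at 10,000 g for ten minutes and load pellet, because wet mat is mostly water. Save the supernatant, as thawing can release DNA.
- For poor lysis of encrusted cells, use phosphate plus ten minutes at 65°C and a second 45 seconds of beating.

To tell these apart, spike 200 ng of known DNA into one untreated portion and a blank before extraction. Loss only with mat points to adsorption, while good recovery points to biomass or lysis.

If phosphate fails, dissolve the iron in 0.2 M ammonium oxalate at pH 3, just until the orange solids clear, then pellet and wash in TE before extracting. The acid can cost some DNA.

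For the final run, pool two or three lysates per sample onto one column and elute in 30 µL. Try PCR on your existing extracts too, neat and diluted tenfold, as they may already do for amplicons.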